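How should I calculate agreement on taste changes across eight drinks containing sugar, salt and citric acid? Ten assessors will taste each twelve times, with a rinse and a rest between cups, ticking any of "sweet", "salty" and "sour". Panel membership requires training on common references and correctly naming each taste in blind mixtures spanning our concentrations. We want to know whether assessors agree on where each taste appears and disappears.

Carry-over is what most people would query, but your rinses and rests address it.

Any comparison of people's labels raises the question of whether they use them alike. With personal vocabularies, one change lands in different columns for different people. Word correlations then understate agreement, even with baselines removed, and you need distances computed within each person.

Your entry test establishes a shared vocabulary, though. The three terms name distinct tastes, none is a synonym for another, and every assessor must attach them to the same references over this range. Matching columns therefore compares like with like.

Use the ordinary approach. Tabulate each assessor's proportions by drink and word, correlate each word's eight values between every pair of assessors, and report the mean for each taste.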